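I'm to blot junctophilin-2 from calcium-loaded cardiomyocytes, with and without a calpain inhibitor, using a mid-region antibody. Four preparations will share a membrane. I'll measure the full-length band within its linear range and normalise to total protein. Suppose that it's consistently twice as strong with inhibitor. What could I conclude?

I'd be turning signal into relative amount in a sample containing several forms of one protein. That goes wrong when the things compared give different signals per molecule. Junctophilin-2 and its fragments can do so, for unknown reasons, despite sharing an epitope, which is why their proportions need an antibody-independent check.

But that error needs two different species in the ratio. My numerator and denominator are both full-length protein, blotted together. However efficiently the antibody detects it, that efficiency cancels.

So I could conclude that the treated cells contain about twice as much intact junctophilin-2 per unit of total protein. I'll run the blot as planned and report that ratio with its spread across the four preparations.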